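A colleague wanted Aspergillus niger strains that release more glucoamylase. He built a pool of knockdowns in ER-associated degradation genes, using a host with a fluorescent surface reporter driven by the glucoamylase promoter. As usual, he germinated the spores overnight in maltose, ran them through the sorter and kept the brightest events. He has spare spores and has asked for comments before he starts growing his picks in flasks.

I would repeat the sort on older cultures first. Degradation probably restricts yield only when the secretory pathway is heavily loaded. An overnight germling may carry a valuable knockdown and still look ordinary, which would make his picks little better than chance.

He should follow glucoamylase over several days of induction and harvest pool and parent once it climbs steeply. Digesting the mycelium with wall-lysing enzymes in stabilized buffer will release protoplasts small enough to sort. A surface reporter does not rule this out, since Trichoderma reesei protoplasts keep a usable signal.

After filtering, he should run them in about 1 M sorbitol at low pressure and collect any tail above the parent, one cell per well of glucose minimal medium with sorbitol. He should budget for losing roughly two-thirds.

The evidence is thin and comes from Trichoderma, so he needs to check that his own reporter survives digestion. Flask assays against a marker-matched parent and randomly chosen transformants will then show whether the bright cells really export more enzyme.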